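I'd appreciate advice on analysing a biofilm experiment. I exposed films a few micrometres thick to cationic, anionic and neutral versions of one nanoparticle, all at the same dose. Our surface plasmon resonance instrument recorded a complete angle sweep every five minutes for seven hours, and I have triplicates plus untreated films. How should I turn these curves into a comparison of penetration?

Your run ends while the resonance angle may still be falling for all three, because loosening films can hide arriving particles. The waveguide feature may vanish too. Instead, follow how shallow the dip becomes, which reflects scattering or absorption near the gold.

Keep the original intensity scale and fit each dip's lowest reflectivity. Subtract its value at injection, then the untreated films' change. Rank by the size and speed of any persistent increase beyond triplicate scatter.

The supporting evidence is narrow, so check confocally. Restructuring can mimic entry, and weak scatterers can escape detection.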